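Watch a mouse with spinal compression take short, splayed steps, and you might call it the weaker animal. You could have it backwards. Such mice can outswim those that walk more normally, and their cautious gait probably reflects greater sensitivity to pain.

Now picture a membrane protein under a super-resolution microscope. When it's scarce, you get a few noisy dots, and its measured overlap with a marker is probably depressed. A rise in abundance could look like a change of address.

The mechanisms are unrelated, but each number probably answers to something besides the property we name it after.

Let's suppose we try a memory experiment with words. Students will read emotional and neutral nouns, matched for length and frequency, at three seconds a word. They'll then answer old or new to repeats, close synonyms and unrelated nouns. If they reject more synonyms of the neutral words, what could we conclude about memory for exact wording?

Rejection is our gait score, or our overlap. And what else moves it, as pain and abundance seem to move those? Losing track of the studied word. If "sofa" never comes back to you, rejecting "couch" is easy. So if neutral nouns are retrieved less often, we'd credit them with an exactness they lack.

We could conclude very little, then, because "new" means either "that word has changed" or "nothing comes to mind". With scenes, separating these can flip the order of emotional and neutral items. With words, I only suspect it. To find out, allow "similar" for a word close in meaning to a studied one. In each category, subtract how often unrelated nouns get that answer from how often synonyms do, and see whether the neutral advantage survives.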